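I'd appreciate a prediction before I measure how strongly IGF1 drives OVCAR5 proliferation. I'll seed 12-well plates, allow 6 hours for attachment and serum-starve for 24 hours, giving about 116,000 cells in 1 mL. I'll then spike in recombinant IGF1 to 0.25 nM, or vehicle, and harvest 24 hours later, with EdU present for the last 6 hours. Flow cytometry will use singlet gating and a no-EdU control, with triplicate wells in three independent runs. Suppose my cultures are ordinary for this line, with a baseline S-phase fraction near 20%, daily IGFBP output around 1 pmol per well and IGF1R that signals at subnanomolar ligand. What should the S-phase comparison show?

The detail that matters is that you are spiking IGF1 into medium the cells have conditioned for 24 hours. It will hold about 1 pmol of IGFBPs, against only 0.25 pmol of added IGF1. These proteins bind IGF1 at least as tightly as the receptor does, so a fourfold excess will capture most of it. Assuming a Kd near 0.1 nM, free IGF1 would start at roughly 0.03 nM, about a tenth of your intended dose, and fall as secretion continues.

I therefore expect the treated wells to stay close to the roughly 20% baseline, with at most a small rise. That would understate how strongly IGF1 can drive these cells, and replication will not remove the bias.

Rinse and add IGF1 in fresh serum-free medium, treating the vehicle wells identically. Because new IGFBP will match your dose in roughly six hours, also include a dose series extending to several nanomolar. A parallel arm with Long R3 IGF1, which binds IGFBPs poorly, would show how much response sequestration is hiding.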